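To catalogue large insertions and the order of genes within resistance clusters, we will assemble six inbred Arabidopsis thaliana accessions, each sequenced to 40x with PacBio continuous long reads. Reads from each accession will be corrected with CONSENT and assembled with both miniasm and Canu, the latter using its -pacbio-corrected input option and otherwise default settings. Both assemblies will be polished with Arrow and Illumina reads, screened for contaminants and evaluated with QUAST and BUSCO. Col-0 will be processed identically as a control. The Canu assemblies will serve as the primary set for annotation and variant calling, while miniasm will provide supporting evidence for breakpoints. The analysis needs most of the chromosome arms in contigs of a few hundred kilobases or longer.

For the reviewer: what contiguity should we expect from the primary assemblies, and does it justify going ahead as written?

Canu's corrected input option skips its own correction and assumes that reads are already accurate along their length. By default it accepts overlaps differing by about 4.5 percent, which allows only a little over 2 percent error in each read. Raw continuous long reads carry roughly 10 to 15 percent.

CONSENT corrects in windows, and its success depends on the alignments available for each. Its output can therefore contain accurate stretches alongside partly corrected or nearly raw ones, even when average identity looks respectable. Canu is likely to reject overlaps across the poorer stretches, then trim or discard the reads concerned. The nominal 40x could become a much thinner set of shorter reads by the time contigs are built. Those losses may be worst in repeats, including the resistance clusters and large insertions this project is meant to describe.

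The other explanations for poor contiguity are less persuasive. Inbreeding largely removes heterozygosity, and 40x is ordinarily enough for Arabidopsis chromosome arms. Centromeres and ribosomal arrays will break, but the aim does not require them. Arrow and Illumina polishing should repair base errors, although they come too late to restore rejected overlaps. Miniasm tolerates noisy reads and could well reach megabase contigs from the same input, leaving the supporting assemblies more contiguous than the primary ones. Col-0 would expose the problem, but processing it alongside the others would not prevent it.

As written, I see a substantial risk of a Canu N50 in the tens to low hundreds of kilobases, with some arm sequence missing. That range is uncertain because the residual error has not been measured, but I am fairly confident that the required contiguity cannot be assumed.

I recommend going ahead with one change, which is to give Canu the raw reads through its -pacbio-raw option and keep CONSENT for miniasm. I would then expect most arm sequence in contigs around a megabase or longer. Run Col-0 first, and confirm that correctly aligned contigs of the required size cover most of the reference arms before assembling the six accessions.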